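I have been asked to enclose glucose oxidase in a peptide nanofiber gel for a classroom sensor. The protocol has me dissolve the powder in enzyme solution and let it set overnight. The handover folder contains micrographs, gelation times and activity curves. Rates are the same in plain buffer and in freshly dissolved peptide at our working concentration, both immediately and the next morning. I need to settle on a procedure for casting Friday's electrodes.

Free peptide molecules can inhibit an enzyme even when the fibers they form are harmless. When that happens, I would need to grow the fibers separately and clear out the monomer before loading. Here, though, the folder shows that fresh peptide leaves the oxidase fully active at our concentration throughout setting. That gives me no reason to change the order, especially as I want the enzyme enclosed. I will mix enzyme and peptide as written, cast the gels, rinse them, and check their glucose response against an enzyme-free blank.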